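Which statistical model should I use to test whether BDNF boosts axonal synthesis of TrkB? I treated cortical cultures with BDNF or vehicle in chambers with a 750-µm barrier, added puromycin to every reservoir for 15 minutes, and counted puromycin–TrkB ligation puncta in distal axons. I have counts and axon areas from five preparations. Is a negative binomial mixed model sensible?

Axonal puncta can appear across 750 µm within 15 minutes even when only cell bodies receive puromycin. Your model is reasonable, but any BDNF effect could reflect somatic synthesis or export.

Repeat both treatments with puromycin confined to axons, keeping that side's volume lower and fixing immediately. Confirm that the somata stay unlabelled. For each treatment, also pulse only the somata of sister chambers and count axonal puncta to measure crossover. Fit your model to the axon-only counts, alongside inhibitor-pretreated background, without subtracting crossover. Your existing counts cannot say where the protein was made.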